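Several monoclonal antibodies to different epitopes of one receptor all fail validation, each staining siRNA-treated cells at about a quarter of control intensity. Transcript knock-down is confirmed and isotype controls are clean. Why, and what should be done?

The antibodies are probably fine, and the remaining quarter is receptor that survived the knock-down. siRNA rarely removes everything, and several antibodies to different epitopes are unlikely to cross-react to the same degree. A 75% fall with all of them is good evidence of specificity.

Look at the single-cell distributions first. If the whole population has shifted down, the cause is partial silencing or long-lived protein. Compare the residue with the remaining transcript, and stain at 48, 72, 96 and 120 hours, repeating the transfection on day three if necessary. If most cells are negative but about a quarter remain fully bright, delivery is the limit. Optimize transfection, or gate on a co-transfected marker.

Less likely is background that the isotypes underestimate. Check that they match in subclass and concentration, titrate the antibodies, exclude dead cells and subtract autofluorescence before calculating percentages.

The decisive test is a CRISPR knockout, and a pool examined seven to ten days after editing usually suffices. Specific antibodies will show a population at background, whereas any that still stain confirmed knockout cells are suspect. If the receptor is essential, compare a non-expressing line with and without transfected receptor.

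Keep all the antibodies meanwhile, and change the pass criterion to a reduction consistent with the knock-down achieved, ideally with two independent siRNAs.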